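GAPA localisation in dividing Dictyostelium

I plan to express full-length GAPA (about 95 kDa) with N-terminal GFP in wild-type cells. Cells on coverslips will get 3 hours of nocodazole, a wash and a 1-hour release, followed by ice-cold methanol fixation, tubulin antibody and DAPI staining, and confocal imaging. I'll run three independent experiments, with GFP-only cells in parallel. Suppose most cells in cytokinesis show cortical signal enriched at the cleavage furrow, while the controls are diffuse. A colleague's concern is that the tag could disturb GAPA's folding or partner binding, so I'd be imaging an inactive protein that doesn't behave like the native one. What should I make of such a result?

Start with what a damaged fusion would look like. GFP adds about 27 kDa, and a tag can certainly interfere with folding or cover a binding site. However, a misfolded protein usually gets degraded, forms aggregates or stays in the cytoplasm, and one that cannot bind its targeting partners loses its localisation. Cleavage of the tag would give diffuse GFP. Your colleague's concern would therefore carry real weight if you saw no particular pattern, or only bright clumps.

For the tag to explain your result, it would have to send GAPA to the cortex and furrow when the native protein does not go there. The GFP-only cells, taken through the same drug treatment and fixation, give no sign that GFP has any such preference. The fusion is also reaching those sites in wild-type cells, where native GAPA is present to compete for them, which suggests that its targeting surfaces work. Finally, the location makes biological sense. GAPA is an IQGAP-related protein needed to complete cytokinesis, and the furrow cortex is where such a protein would be expected to act. Accidental damage is an unlikely way to produce that pattern in most dividing cells across three experiments.

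A fusion could still reach the right place while being impaired in some downstream activity. That would matter if you claimed that GFP-GAPA is fully functional, for which you would want rescue of the cytokinesis defect in gapA-null cells. It does not undermine a conclusion about where the protein is recruited.

You should take the result as good evidence that GAPA localises to the cortex and is enriched at the cleavage furrow during cytokinesis. Report it as the localisation of GFP-GAPA, with the fraction of dividing cells showing enrichment in each experiment and the diffuse controls alongside.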